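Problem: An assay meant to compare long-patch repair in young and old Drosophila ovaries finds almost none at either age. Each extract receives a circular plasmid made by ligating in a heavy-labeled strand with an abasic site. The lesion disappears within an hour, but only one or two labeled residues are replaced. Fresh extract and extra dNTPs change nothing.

Check the DNA's topology first. Circles closed in vitro are relaxed, and relaxed substrate can suppress long patches, potentially concealing an age difference. Prepare matched portions with and without gyrase, giving both ATP and roughly three hours at 37°C. After phenol extraction and precipitation, verify supercoiling on a chloroquine gel, since ethidium separates the two closed forms poorly. Test both portions at each age, and report the distributions separately. Support for this effect is limited: it appears large in Xenopus egg extract and modest in human extract, so your comparison must decide for flies.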